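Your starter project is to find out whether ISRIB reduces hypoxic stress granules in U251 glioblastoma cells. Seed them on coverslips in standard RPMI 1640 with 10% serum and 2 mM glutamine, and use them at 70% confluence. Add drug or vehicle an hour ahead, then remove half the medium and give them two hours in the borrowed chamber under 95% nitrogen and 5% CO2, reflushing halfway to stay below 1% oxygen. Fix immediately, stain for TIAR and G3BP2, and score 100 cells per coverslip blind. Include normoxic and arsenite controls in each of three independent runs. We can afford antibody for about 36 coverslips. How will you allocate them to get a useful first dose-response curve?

A dose-response curve needs granules for ISRIB to suppress, and I don't yet know that this chamber will produce them in two hours. That timing is comfortable for a chemical stress such as arsenite, which reaches cells almost immediately. Here the gas changes quickly, but oxygen must still leave unstirred medium and the plastic beneath it. Halving the volume and reflushing help, yet the cells could spend much of the exposure only mildly hypoxic. With glucose, glutamine, serum and a buffered pH, they may barely activate the stress response. I can't be sure of that, but a flat curve near zero seems a real risk, and a good arsenite control wouldn't exclude it.

Other worries look smaller. Immediate fixation should limit disassembly on reoxygenation, two markers and blind scoring guard against counting stray specks, and an hour is ample for ISRIB to enter. ISRIB can fail when eIF2α phosphorylation is very high, but this exposure seems more likely to be too weak. Spreading all 36 coverslips across doses now could use up the antibody just to discover that.

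I'll spend six on a drug-free pilot: one normoxic, one arsenite, two at two hours of hypoxia and two at six hours, exposed separately so the chamber stays shut. I'll take the shorter exposure that gives double-positive granules in roughly 30% of cells or more, against a low normoxic background. The remaining thirty will make three independent runs of ten, each with normoxic vehicle, normoxic top dose, arsenite, two hypoxic vehicles and hypoxic ISRIB at 2, 6, 20, 60 and 200 nM. If neither exposure works, those thirty stay unstained while I revisit the induction with my supervisor.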